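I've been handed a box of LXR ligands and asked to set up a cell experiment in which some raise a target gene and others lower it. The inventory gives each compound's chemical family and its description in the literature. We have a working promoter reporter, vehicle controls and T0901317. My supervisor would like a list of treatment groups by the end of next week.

I can't get those groups from the inventory. Close analogues can assemble different coregulator complexes, so even a published "inverse agonist" may partially activate our promoter while its relatives suppress it.

I'll titrate every ligand in our cells and medium first, then compute 100 × (compound − vehicle)/(T0901317 maximum − vehicle). At the working concentration, clearly positive values go in the raising group and clearly negative ones in the lowering group. Anything within error of vehicle stays unassigned. Coactivator recruitment to LXRβ can support my choices, but the cellular response decides.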